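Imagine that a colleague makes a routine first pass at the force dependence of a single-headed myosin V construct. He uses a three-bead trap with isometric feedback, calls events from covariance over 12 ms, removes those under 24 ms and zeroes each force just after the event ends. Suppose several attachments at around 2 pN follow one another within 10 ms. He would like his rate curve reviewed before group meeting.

Most people would first tighten detection so that covariance must return fully to the unbound level. That may not be enough, because brief rises during apparent attachments under feedback can pass even this test. They have been noted in human β-cardiac heavy meromyosin on one instrument, which makes them a hazard to look for with myosin V. If his closely spaced events are fragments, their lifetimes are too short and some of his zeros were taken under load.

He should return to the unfiltered list and compare motor-bead force in gaps under 24 ms with obvious detachments near 2 pN, judging baseline from adjacent unbound data. Where force lingers beyond normal relaxation, he should combine events whose gap is both under two windows and without a return to baseline. That limit is an untested starting point, to be adjusted to his relaxation and rebinding times. The duration cutoff and force zeroing come next, followed by fits of both lists and a count of the fraction combined.

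He should present the combined events if force lingers, the original curve if it relaxes normally, and both if the gaps are too short to tell.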